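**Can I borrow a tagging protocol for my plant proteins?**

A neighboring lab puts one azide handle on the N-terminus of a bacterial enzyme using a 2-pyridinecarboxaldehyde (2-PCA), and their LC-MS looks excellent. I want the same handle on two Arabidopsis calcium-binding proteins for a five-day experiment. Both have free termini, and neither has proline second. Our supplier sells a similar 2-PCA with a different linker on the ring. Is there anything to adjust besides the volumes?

**Best answer**

You are changing both the protein and the reagent, and either can change the outcome. A different ring substituent alone can turn a label that mostly survives a week into one that is mostly gone in days.

Get small quantities of your neighbors' compound, the supplier's version and a triazolecarbaldehyde, and try all of them on both proteins. Begin at 50 µM protein and 5 mM reagent in phosphate (pH 7.5, 37 °C, 23 hours). Run LC-MS, dialyze for 24 hours at 4 °C, and run it again.

Pay most attention to any two-handle peak that survives. It means something besides the terminus holds a label, so your one-handle peak could include misplaced tags as well. With 2-PCAs that site need not be lysine. This is thinly documented, but you can check your own sample by digestion and MS/MS, or simply move to another reagent.

Finally, hold the conjugates at your working temperature for five days, dialyzing so that released reagent cannot reattach. Pick separately for each protein according to how much single, terminal handle is left.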